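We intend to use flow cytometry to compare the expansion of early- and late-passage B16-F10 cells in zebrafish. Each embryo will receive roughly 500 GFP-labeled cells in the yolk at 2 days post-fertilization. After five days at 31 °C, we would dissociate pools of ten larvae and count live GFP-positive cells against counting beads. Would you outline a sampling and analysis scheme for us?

The usual approach is to divide the final count by the starting count, but here that would mix growth with loss. B16 yolk grafts at 31 °C increase for three days and then fall steeply between days 3 and 4. By day 5, cells that multiplied well and then died can give the same count as cells that barely multiplied. Accurate counting cannot recover that history.

1. Run a small imaging pilot, because this behavior is not uniform across laboratories. Follow both passages daily in yolk and perivitelline space at 31 °C, leaving open whether either will peak. If they expand only in the perivitelline space, do the cytometry on grafts there.
2. Inject enough larvae for replicate pools on every day from 0 to 5. Dissociation destroys the animals, so assign them to harvest days at random.
3. For yolk grafts, divide each passage into a dexamethasone arm, at a dose the larvae tolerate, and a vehicle arm. The drug prevents the steep fall and leaves more cells to count on day 5. It may well act through host immunity, but its mechanism here is unsettled.
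4. Photograph the larvae daily, and process every harvest identically. Convert bead-corrected counts to live tumor cells per larva. Use the measured day 0 count as the baseline, since neither delivery nor recovery will match the nominal 500 cells exactly.
5. Plot the mean count against time for each passage and treatment. These points come from different animals, so look for a peak in the group curve instead of picking the highest single pool.
6. If a curve has no peak, report final/initial. If it has one, report peak/initial as growth and final/peak as persistence.

Compare passages within the same treatment, and use the growth ratio to decide which expands more.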